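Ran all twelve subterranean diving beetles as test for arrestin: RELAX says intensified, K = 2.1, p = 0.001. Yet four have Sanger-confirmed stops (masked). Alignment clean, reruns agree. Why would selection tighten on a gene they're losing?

It probably isn't tightening in the beetles that are losing it. The likeliest explanation is that one K is being fitted to four decaying copies and eight that may still be constrained. RELAX reads omega classes spreading away from 1 as intensification, and that mixture can produce the pattern. Even in a shared habitat, one lineage can drive K above 1 while another is relaxed. Masking the stops doesn't remove the other changes those copies have accumulated.

Run the four and the eight as separate test sets against the same surface species, each time excluding the other group from the reference. Do the same for each major subclade with enough branches, correcting for multiple tests, since intact copies can be relaxed too. If directions conflict, report each group's K. Check your internal labels as well. If these beetles went underground independently, their connecting ancestors lived at the surface and shouldn't be in the test set.

K below 1 in the four and near or above 1 in the eight would support pooling as the cause. If the eight still show intensification, drop them one at a time and inspect the highest omega class. A signal resting on one branch or a few sites is fragile, whereas a consistent one could reflect a retained function, possibly outside vision.

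Should the split runs lack power, fit a codeml branch model with disrupted, intact and surface groups and test the disrupted copies against omega = 1. Recent losses may barely shift omega, so a nonsignificant RELAX result would not undermine your confirmed stops.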